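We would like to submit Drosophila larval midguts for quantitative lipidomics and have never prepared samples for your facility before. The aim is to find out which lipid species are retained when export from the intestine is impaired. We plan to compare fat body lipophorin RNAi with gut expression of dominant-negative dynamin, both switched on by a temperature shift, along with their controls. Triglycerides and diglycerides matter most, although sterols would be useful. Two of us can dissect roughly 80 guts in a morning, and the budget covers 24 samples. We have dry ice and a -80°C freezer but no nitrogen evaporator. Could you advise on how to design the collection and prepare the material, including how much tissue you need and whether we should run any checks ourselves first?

We suggest four groups of six biological replicates, with about ten midguts per sample, sent frozen for us to extract. You won't need an evaporator.

1. Check the timing first. Plan on about six hours for dynamin, because droplets build up within hours but are largely gone by 24, possibly as uptake also fails. That window applies to second instars and may vary with stage or diet, so stain at 0, 3, 6, 9, 12 and 24 hours. Lipophorin RNAi gives sustained retention, so try 24, 48 and 72 hours. Choose the earliest strong, comparable loading for each. Confirm feeding with dyed food.
2. Give each manipulation its own driver control, shifted identically. If two dynamin time points look informative, use six groups of four instead.
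3. Ask us about a trial on a spare pool before the main collection, which also lets us scale the internal standards. Ten third instar midguts should cover triglycerides and diglycerides, but sterols may need more tissue and a separate assay. If the trial is chargeable, five replicates per group leaves four samples for it.
4. Collect two replicates of every group on each of three days, using independent crosses and one food batch. Keep the dynamin larvae and their controls at 18°C until nearly the harvest stage, then move them onto food prewarmed to 29°C. Stagger the shifts so that induction times match at dissection, and split genotypes between dissectors.
5. Dissect feeding larvae of the same stage in ice-cold PBS. Remove all fat body, since even scraps can swamp gut triglyceride, along with the tubules and hindgut. Pull out the peritrophic matrix and food if you can do so consistently, but don't starve larvae to clear them, as that depletes droplets.
6. Pool the guts in solvent-resistant tubes, remove the buffer and freeze on dry ice within about 15 minutes, because lipases generate diglyceride. Store at -80°C and ship on dry ice.
7. Include a buffer blank, some food and a sheet listing genotypes, gut counts and induction times. Internal standards go in at extraction, and we recommend normalising to phospholipid. Compare species proportions as well as totals, since the two blocks differ so much in duration.

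Stain a few siblings from every collection, so you know the phenotype was present in the material you send.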